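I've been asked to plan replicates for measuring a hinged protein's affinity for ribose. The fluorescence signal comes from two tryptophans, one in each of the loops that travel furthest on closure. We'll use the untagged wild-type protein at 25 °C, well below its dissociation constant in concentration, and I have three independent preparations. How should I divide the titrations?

Fluorophores sitting on the busiest parts of a protein make me pause. Anything added there can get in the way, and repetition would only measure the altered molecule more precisely. In FRET sensors, whole fluorescent proteins inserted into mobile loops probably disturb folding or closure, which is a reason to try the termini first.

But that requires an addition. These tryptophans belong to the wild-type sequence, so the molecule I'm watching is the one I want to know about.

I'll replicate normally, with duplicate twelve-point titrations for each preparation, spanning the expected dissociation constant. After subtracting blanks and correcting for dilution, I'll fit each preparation separately and report the mean and spread of the three values.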